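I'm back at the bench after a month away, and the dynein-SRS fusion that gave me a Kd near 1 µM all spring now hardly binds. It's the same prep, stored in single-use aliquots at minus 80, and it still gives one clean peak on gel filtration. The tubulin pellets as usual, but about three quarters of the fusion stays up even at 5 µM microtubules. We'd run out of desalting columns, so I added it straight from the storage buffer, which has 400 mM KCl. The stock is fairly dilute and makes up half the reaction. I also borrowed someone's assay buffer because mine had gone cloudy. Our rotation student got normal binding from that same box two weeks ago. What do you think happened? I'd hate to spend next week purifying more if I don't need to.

The likeliest cause is salt. Your stock contributes 200 mM KCl to the reaction, enough to weaken the largely electrostatic binding of the dynein stalk. The student's result and clean peak suggest the protein is fine, so don't purify more yet.

1. Dialyze an aliquot against fresh assay buffer for two to three hours with one change, or exchange it in a centrifugal concentrator. Aim for 50 mM KCl or less, then clarify and recheck the concentration.
2. Check the borrowed buffer's recipe and pH, since it could be adding to the problem.

At 5 µM microtubules, compare exchanged protein in fresh buffer, fresh buffer with 200 mM KCl, and borrowed buffer. Expect roughly 80% bound in the first. If that also fails, repeat with the student's microtubules and protocol.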